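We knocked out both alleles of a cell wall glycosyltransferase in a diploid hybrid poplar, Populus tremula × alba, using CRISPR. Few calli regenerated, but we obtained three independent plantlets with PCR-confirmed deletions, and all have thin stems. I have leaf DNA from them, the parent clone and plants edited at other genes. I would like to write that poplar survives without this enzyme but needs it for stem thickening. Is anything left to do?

Writing that now could mislabel an essential gene as dispensable and blame it for unrelated stem defects. Every plantlet might have lost heterozygosity along a chromosome, possibly because only those cells survived the knockout.

Sequence the parent, knockouts and other edited plants. Wherever the parent is heterozygous, chart the fraction of reads carrying the alternate allele, across all chromosomes. Look for stretches at 0 or 1 instead of 0.5, even where depth is normal. Stretches unique to knockouts suggest selection. If every knockout has a large one, claim only survival in that changed background, and leave the cause of thin stems open.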